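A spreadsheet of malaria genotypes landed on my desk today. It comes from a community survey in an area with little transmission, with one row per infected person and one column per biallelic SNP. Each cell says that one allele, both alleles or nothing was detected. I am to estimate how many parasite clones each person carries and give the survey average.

THE REAL McCOIL's categorical method fits these data. My instinct was to set maxCOI to 15, assuming that even 20 could affect only heavily mixed samples. That is wrong. At low transmission, samples without any heterozygous calls can occasionally land near a generous cap, especially those with many missing or minor-allele calls. A few would inflate my average.

So I first need independent local genotyping. Its highest credible clone count becomes my cap, and the starting value M0 stays within it. If none exists, I will report several caps.

Next I will confirm that loci have the default 20 genotyped samples, and tabulate each person's missing, heterozygous and homozygous minor-allele fractions. For m unrelated clones, heterozygosity should be near the average of 1 − p^m − (1 − p)^m across called loci, with p the allele frequency.

This advice rests on simulations, and the cause is unsettled, so I will vary caps and starting values and compare individuals. Homozygous samples that jump are artifacts. Samples at the cap with enough heterozygosity for more clones mean I should raise it.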